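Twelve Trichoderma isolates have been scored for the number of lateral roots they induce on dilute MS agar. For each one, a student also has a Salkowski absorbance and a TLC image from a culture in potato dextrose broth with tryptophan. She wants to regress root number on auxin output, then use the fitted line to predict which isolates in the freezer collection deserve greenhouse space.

A quick regression would credit root branching to indole-3-acetic acid (IAA) that the roots may never have received. Following how each signal arises shows what to measure.

First, output depends on strain and medium together. A strong producer in broth can yield nothing detectable in dilute MS, even with ample tryptophan, and still stimulate branching there. Close relatives differ, so no common factor converts broth values to plate values. Therefore, grow every isolate in both broth and liquid plate medium for 48 hours. Split the mycelium into fresh medium with or without 10 mM tryptophan for another 48 hours, keeping uninoculated controls.

Second, the amount seen equals the amount present times the fraction recovered. Therefore, process IAA-spiked medium alongside the samples. Bring 30 mL of filtrate to pH 3, extract in darkness with 15 mL of ethyl acetate, dry, and redissolve in 50 µL.

Third, Salkowski absorbance sums IAA and other reactive indoles, so they need separating. Run 5 µL beside indole standards on silica in hexane, ethyl acetate, isopropanol and acetic acid (40:20:5:1). Spray with van Urk and Salkowski reagents (1:3) and heat for seven minutes at 90°C.

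Fourth, a spot contains everything that travels that distance. Probable IAA must therefore also share the standard's colour and intensify with tryptophan.

Fifth, appearance does not establish activity. Give each extract to Arabidopsis DR5::GUS seedlings for 24 hours, comparing leaf and root staining with solvent and IAA controls. Live fungus is no substitute, since it can dim this auxin reporter in primary root tips while increasing branching.

These tests yield categories, so compare branching between isolates with and without detectable auxin in plate medium. Broth-only positives belong in the second group, although root-induced production remains possible and traces need mass spectrometry. Choose greenhouse candidates through small soil tests, because an isolate that helps on agar can harm potted plants.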